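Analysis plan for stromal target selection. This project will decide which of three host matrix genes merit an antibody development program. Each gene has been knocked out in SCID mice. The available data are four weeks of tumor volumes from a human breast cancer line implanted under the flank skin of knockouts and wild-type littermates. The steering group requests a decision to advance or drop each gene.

No gene will be dropped on flank data alone. A stromal gene's effect can be visible only in the mammary fat pad, while strain differences with the same cells can be visible only subcutaneously. Because support for these patterns is sparse, we will test both locations, randomizing within genotype and matching sex, age and dose. Log volume will be modeled on genotype, site, time and their interactions, with mouse as a random effect. Decisions will use the genotype-by-site test and each site's knockout-to-control ratio and confidence interval. Any null will be reported as specific to its site.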